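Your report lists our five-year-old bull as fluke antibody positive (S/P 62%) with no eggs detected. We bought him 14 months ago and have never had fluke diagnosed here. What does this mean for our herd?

It means he has probably been exposed to fluke, but it doesn't show that your herd is infected. My best bet is that he picked it up before you bought him. Antibodies usually fade within months of a cure, but in untreated cattle a few surviving flukes can apparently keep the test positive for years, and egg tests often miss light infections. His moderate antibody level with no eggs would fit that. He could also have caught it on your farm, where it can go unnoticed, and false positives occasionally occur.

To sort this out, I'd do the following:

- Send fresh dung from him for a coproantigen test and repeat egg check before dosing. A positive indicates current infection, but not when or where he caught it.
- Have 10 to 12 homebred cattle that have grazed a full season tested for antibodies, ideally in late autumn or winter. Include youngstock, whose results best reflect recent grazing. Bulk milk is an easy alternative if you're dairying.
- Check his treatment records and ask the seller about fluke, going back to his first grazing seasons.

If the homebred animals are negative, spread on your farm is unlikely, and I'd simply retest next autumn. If they're positive, plan treatment and management of wet grazing with your vet, including any sheep, which suffer more severely.

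He can't infect others directly, because fluke must pass through a mud snail, so there's no need to isolate him. Keep him off wet ground until he has tested clear or been treated.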